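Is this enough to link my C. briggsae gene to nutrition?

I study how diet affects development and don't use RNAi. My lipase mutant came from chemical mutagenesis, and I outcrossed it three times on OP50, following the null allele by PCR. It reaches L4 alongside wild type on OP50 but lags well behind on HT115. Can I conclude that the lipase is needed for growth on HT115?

Best answer: Not yet. Your PCR follows the lipase, while another mutation could have passed through those crosses unnoticed. In C. elegans, RB2355 harbors a second mutation, in the copper importer *chca-1*, that is almost harmless on OP50 and severely slows growth on HT115 with no RNAi involved. That is a single stock of another species, so check yours directly.

Make an independent lipase null in your wild type, and isolate several homozygous outcrossed lines of the original, plus siblings lacking the allele. Raise all of them and wild type on each food. Start from bleached eggs and keep the HT115 pure, as even 1% OP50 can make an affected line look healthier. Measure time to mid-L4 in triplicate, with over 50 worms per replicate, allowing at least five days.

Normal growth of the new null, healthy homozygotes, or slow siblings without the allele would point to another cause. Uniformly slow homozygotes could still reflect linkage. Credit the lipase when both alleles share the delay and a wild-type copy rescues it.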